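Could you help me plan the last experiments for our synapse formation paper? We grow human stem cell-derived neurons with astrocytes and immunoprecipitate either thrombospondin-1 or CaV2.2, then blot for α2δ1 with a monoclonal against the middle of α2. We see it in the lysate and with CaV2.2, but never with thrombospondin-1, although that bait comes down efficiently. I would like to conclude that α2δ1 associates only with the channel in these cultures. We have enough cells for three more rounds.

Spend those rounds reading both pull-downs through different epitopes. Thrombospondin-1 might hold a form of α2δ1 that your monoclonal misses, however well it detects the channel's share. Differential glycosylation could do that, although the idea is unproven and the few supporting observations concern other partners.

First, obtain an α2 N-terminal antibody as your deciding probe and a δ1 antibody to corroborate it.

Next, split each reduced eluate three ways, keeping the monoclonal for the third blot. Give every blot its own lysate and IgG precipitate lanes. Use gradient gels, 0.2 µm PVDF and secondaries that avoid comigrating IgG chains.

Then score thrombospondin-1 as associated if the N-terminal and δ1 bands consistently rise above the IgG background. In that event, reload both precipitates to the same N-terminal intensity. A monoclonal band that remains weaker with thrombospondin-1 would point to unequal recognition.

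If all three antibodies find nothing while bait recovery stays good, you can state that there was no detectable association under your conditions.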